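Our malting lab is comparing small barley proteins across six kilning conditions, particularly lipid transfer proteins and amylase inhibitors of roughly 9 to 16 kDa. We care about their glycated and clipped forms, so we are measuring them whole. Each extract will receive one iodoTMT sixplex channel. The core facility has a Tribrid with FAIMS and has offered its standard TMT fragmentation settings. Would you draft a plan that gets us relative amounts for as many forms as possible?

The standard choice would be one stepped HCD scan at 30/40/50%, and it would probably leave about three quarters of your cysteine-bearing identifications without a full set of channels. Peptides give up their reporters at those normalized energies, but undigested proteins need much more. The ratios you did obtain could look perfectly good, making the loss easy to miss.

First, and above all, ask the core to fragment each precursor twice. CID at 25% supplies the sequence evidence, and HCD at 80% supplies the reporters. Your identification list will shrink by nearly a third, while the quantified list should roughly double.

Second, request a 2 m/z isolation width and several FAIMS compensation voltages. FAIMS can substantially increase quantifications and reduce interference. More negative voltages suit your smaller proteins.

Third, make a trial injection. Expected yield equals identifications times the proportion with cysteine times the proportion of those with six reporters. Pencil in 0.6 for the last term, then replace it with your own count. Measure the cysteine proportion too, since your targets are unusually rich in it. The guidance derives largely from bacteria on a single instrument, so neither the energies nor the yield is established for barley.

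Fourth, check accuracy by labeling barley extract in known proportions and adding yeast protein labeled evenly across channels. Flattened barley ratios reveal how much co-isolation compresses real differences.

Fifth, process the real runs in FLASHDeconv, merging reporter signal from identified and unidentified scans that share a deconvolved precursor mass within 10 ppm and 30 seconds. Expect a modest improvement in precision.

Sixth, report only forms that contain cysteine and have all six values. Treat reporter signal on anything lacking cysteine as a sign of a co-isolated neighbor.

Finally, consider gel fractionation after pooling only if important forms remain missing, because instrument time grows much faster than coverage.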